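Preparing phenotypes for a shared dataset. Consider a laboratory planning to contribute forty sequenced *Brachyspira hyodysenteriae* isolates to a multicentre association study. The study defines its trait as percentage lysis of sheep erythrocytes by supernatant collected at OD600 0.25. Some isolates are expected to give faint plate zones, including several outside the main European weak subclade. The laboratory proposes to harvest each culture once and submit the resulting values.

One harvest is the correct design here. A second becomes necessary when an isolate is to be described simply as weak, because isolates of this species can lag behind the strong reference B78T on agar and at OD600 0.25, then equal it at 0.55. In this study, however, the density is part of the trait's definition. Nothing an isolate does in a denser culture can alter its value at 0.25, wherever it lies on the tree.

Effort is best spent on harvesting consistently. Grow the isolates, B78T and a known weak comparator to OD600 0.25 ± 0.05, and note the actual density of each. Incubate the supernatants with sheep erythrocytes, including fresh broth and 2% Triton-X controls, and measure absorbance at 450 nm. Subtract the broth reading from both the sample and Triton-X readings, divide the first difference by the second, and multiply by 100.

Submit these values for all forty isolates under the heading "supernatant haemolysis at OD600 0.25", and proceed with the association analysis as designed.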